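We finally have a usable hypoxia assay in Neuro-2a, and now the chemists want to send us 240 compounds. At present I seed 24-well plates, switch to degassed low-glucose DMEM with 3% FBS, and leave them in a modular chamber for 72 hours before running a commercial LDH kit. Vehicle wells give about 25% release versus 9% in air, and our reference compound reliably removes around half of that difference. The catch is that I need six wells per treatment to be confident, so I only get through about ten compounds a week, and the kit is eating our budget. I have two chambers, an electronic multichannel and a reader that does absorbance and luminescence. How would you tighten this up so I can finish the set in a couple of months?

Move to 96-well plates, screen at one concentration and make your own LDH reagent. Save six replicates for confirming hits.

- Spend two weeks widening the window, since your reference shifts release by only eight percentage points. Try 10,000, 20,000 and 30,000 cells in 100 µl, with 0%, 3% or 10% FBS, for 48 or 72 hours. Full serum can increase hypoxic injury in neuroblastoma cells, probably by raising ATP use for protein synthesis, but some other tumour lines respond the opposite way, so let the pilot decide. Serum contains LDH, so subtract matching cell-free blanks. Aim for 40 to 50% release with reference protection intact, lowering glucose if necessary.
- Screen over three weeks at 10 µM in duplicate, on two separate days. Fill edge wells with PBS. The inner 60 hold 21 compounds plus six each of vehicle, reference and total lysis controls. That makes 24 plates, or four per chamber weekly, plus air controls.
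- Use the last three weeks for concentration-response curves on the best 15 to 20, checking toxicity in air and direct LDH inhibition in lysate. Check whether the best hits slow protein synthesis, which can itself protect.

Homemade reagent uses lactate, NAD, INT and methoxy-PMS in Tris at about pH 8.2, read at 490 nm. Validate it against your remaining kit.

Before committing, run half vehicle and half reference in each chamber, aiming for a Z′ around 0.4 or better. If LDH stays noisy, try ATP luminescence and confirm hits by LDH. Humidify both chambers, normalise within each plate, and ask the chemists for pre-plated DMSO stocks matching your layout.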